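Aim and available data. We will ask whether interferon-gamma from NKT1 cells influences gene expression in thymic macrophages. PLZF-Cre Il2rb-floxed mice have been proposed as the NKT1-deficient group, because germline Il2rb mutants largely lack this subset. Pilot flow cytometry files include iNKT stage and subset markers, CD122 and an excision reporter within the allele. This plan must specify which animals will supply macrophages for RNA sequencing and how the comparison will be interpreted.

These mice will probably retain normal NKT1 numbers, so unchanged macrophages would say little about NKT1 function. PLZF-Cre excises Il2rb gradually and incompletely, and cells mature with leftover receptor. Before sequencing, we will count NKT1 cells and determine, for stages 0 to 3, the excised fraction and remaining CD122 intensity: (deleted − background) / (stage-matched control − background). We will expect depletion only if most cells lose CD122 before needing it. Unless counts confirm depletion, we will validate another model, such as CD4-Cre, allowing for its effects on regulatory T cells.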